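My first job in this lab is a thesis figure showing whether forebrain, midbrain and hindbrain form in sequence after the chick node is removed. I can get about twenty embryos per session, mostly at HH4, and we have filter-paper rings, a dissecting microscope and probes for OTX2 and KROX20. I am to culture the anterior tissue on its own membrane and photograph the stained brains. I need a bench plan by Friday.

The usual approach is to excise the midline and confine the remainder loosely, but that leaves a slot open. The neural halves fold independently, collide and protrude backwards, often putting OTX2 behind KROX20. I could mistake that movement for altered polarity. My priority is therefore closure together with tight confinement.

1. I'll stage each embryo in filter-paper culture. I'll cut just ahead of the node and any emerging axial mesendoderm, back along both sides of the streak past the prospective neural plate, then diagonally outwards and backwards through the area opaca.
2. I'll remove the excised tissue and clear yolk and saline from the explant and surrounding membrane.
3. With an eyelash knife, I'll push the sides together until they touch.
4. Using a soldering iron at about 250°C, I'll burn small membrane spots all around the explant, close to its edge. Extraembryonic tissue spreads, so a partial or distant barrier leaves room for expansion.
5. I'll recheck contact, record orientation and incubate for about 24 hours.
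6. I'll stain for both markers plus CHORDIN, analysing CHORDIN-positive explants separately. At HH4, I should expect residual or regenerated node tissue in up to about a quarter.

I expect healed midlines with OTX2 in front. At this stage, roughly a third may lack KROX20, so those cannot be scored for order. My controls will be tightly confined intact embryos, which should pattern normally, and stage-matched explants retaining the node.

The rescue rests on example movies and stains, without measured inversion rates or burn distances. I'll pilot a distance that maintains closure without scorching, and use time-lapse imaging to investigate reversals.

Even closed explants will lack ventral markers without axial mesendoderm. Normal order in CHORDIN-negative specimens would show only that the node is dispensable for coarse patterning after excision.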